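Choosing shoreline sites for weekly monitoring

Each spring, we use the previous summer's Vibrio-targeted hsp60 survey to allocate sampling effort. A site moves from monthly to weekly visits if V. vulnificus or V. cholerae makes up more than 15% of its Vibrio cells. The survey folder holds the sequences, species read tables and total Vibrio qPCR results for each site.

Convert reads to calibrated cell shares before applying the cutoff. Both species are probably overrepresented, so a site with 20–25% of reads could have only about half that share of cells.

1. Classify against genome-derived references containing both hsp60 copies, and sum them by species, because these organisms carry one per chromosome. Start with a 90% identity filter to exclude other genera.

2. Take even and uneven mixtures of counted cells of our main species through extraction and sequencing. This step matters most, because primer affinity may also contribute and dividing by two would miss it.

3. Obtain e = read share / cell share from the even mixture, then compute p_i = (r_i/e_i) / Σ(r_j/e_j) from site read shares r. Include all species, because their shares are interdependent, and vary e for uncalibrated ones.

4. Confirm recovery of the uneven mixtures. Evidence for the expected bias is sparse, and our conditions could change or reverse it.

5. Mark sites as unresolved when their uncertainty spans 15%, or when low qPCR totals accompany few usable reads, since neither supports a firm assignment.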